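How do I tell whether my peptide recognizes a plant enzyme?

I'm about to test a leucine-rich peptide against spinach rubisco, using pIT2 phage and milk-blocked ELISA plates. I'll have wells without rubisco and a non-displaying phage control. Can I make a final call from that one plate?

Not if your clone alone sticks to milk. pIT2's 27-residue His/myc linker can give a selective hydrophobic peptide high background. Substituting three alanines reduces it without abolishing target binding for one human IgG ligand. Whether that carries over to rubisco needs testing.

Before discarding a sticky clone, make that substitution. Run both constructs as virion-matched dilution series on rubisco and milk alone, each with its non-displaying control, and detect with anti-phage antibody. If the short version has less background and better separation across the series, use it, even if its rubisco signal is lower.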